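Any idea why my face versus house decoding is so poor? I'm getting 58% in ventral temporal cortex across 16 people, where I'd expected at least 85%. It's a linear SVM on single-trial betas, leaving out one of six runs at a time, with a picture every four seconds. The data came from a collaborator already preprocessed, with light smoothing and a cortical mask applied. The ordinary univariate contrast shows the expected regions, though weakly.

My best bet is that your events are misaligned with the images. Faces versus houses should give a strong univariate contrast, so a weak one points upstream of the classifier. Ask your collaborator whether initial volumes were dropped, which slice timing reference was used, and whether the run order matches your logs.

To check, plot the stimulus response in visual cortex for each run, expecting a peak at about five seconds. Also refit a few people with onsets shifted up to five TRs either way. A consistent improvement at one shift suggests an offset, which you should confirm against the logs. One or two runs at chance suggest swapped event files.

Next come noisy betas, since responses overlap heavily at four seconds. Try GLMsingle or least squares separate estimation, or fall back on one beta per condition per run. If those decode well, trial noise is the limit, and 85% may be optimistic for single trials.

Finally, overlay the mask on the mean functional image, because a tight mask or dropout can remove fusiform and parahippocampal voxels. If it clips them, request unmasked data. Light smoothing is unlikely to hurt.

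For the rerun, standardize features and select the 200 to 500 most responsive voxels using training runs only, with C fixed at 1.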